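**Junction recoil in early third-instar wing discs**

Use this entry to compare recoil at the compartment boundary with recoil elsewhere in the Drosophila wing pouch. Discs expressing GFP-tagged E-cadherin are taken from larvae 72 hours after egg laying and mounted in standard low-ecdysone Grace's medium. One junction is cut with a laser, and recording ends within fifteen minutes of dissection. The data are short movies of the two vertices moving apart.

1. **Use the standard medium as it is.** Discs this young can lose growth over many hours of culture, possibly through extracellular adenosine, which is why long recordings call for trying adenosine deaminase at 8.3 ng/ml. This assay ends within fifteen minutes and does not depend on sustained proliferation, so that reason does not apply.
2. **Dissect one larva at a time.** This keeps the delay before cutting short and similar across samples.
3. **Mount the disc under a porous membrane on spacers about 50 µm thick.** The tissue must stay still without being squeezed, because compression can alter its mechanics.
4. **Record a few baseline frames, cut, and keep imaging rapidly.** Recoil is fastest just after the cut, so slow acquisition underestimates it.
5. **Divide the initial increase in vertex separation by the elapsed time.** This gives the recoil velocity, which reflects relative tension if friction is similar between junctions.
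6. **Alternate boundary and control cuts between discs, using identical settings.** This prevents drift during the session from appearing as a difference between locations.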